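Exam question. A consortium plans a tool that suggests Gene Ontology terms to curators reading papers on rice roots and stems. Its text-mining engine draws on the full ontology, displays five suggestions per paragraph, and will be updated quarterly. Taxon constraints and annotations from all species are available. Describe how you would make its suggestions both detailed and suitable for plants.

Model answer. The task involves excluding options before anyone assesses them. A strict criterion based on standard cases tends to reject unusual real ones, and later review of the survivors cannot repair this. Thus binding screens can miss selective proteins just below threshold, probably owing to background from other binders, however carefully the hits are confirmed.

The tempting threshold here is to ban everything beneath or regulating a non-plant term. That would hide valid labels for epidermal cell fate and vascular regulation. Curators would use them less, making the ban seem justified.

I would therefore assemble the menu upward, from experimentally supported terms across green plants, plant-only terms, and their ancestors. Constraints would trigger inspection of the underlying annotations, with real plant processes retained even under forbidden parents. I would search the excluded terms for valid but unannotated functions, such as halotropism, and add them manually. Finally, each suggestion outside the menu would become its most specific allowed ancestor on every upward path, for the curator to assess.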